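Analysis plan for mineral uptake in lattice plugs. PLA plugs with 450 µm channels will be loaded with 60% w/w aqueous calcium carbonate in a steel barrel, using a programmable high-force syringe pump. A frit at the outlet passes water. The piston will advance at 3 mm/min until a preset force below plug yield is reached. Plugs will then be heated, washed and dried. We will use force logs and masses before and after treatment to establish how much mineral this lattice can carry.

These mass gains probably arise from a race between slurry entering the channels and water leaving through the frit. At 3 mm/min, the slurry can stiffen outside the plug while force still reaches its target, so low uptake would not establish low capacity. We will instead drive the piston at 100–200 mm/min straight to the preset force. That range rests on limited evidence from another apparatus, so we will also plot (final mass − initial mass)/final mass against speed, holding force and heating constant, and report uptake at the plateau.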